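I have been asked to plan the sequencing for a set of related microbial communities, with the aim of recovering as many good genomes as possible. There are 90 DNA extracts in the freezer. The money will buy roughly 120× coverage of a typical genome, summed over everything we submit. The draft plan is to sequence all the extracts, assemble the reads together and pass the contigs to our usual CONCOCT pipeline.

First I need the depth per sample, which comes to about 1.3×. Short contigs from rare genomes will often get no reads. CONCOCT takes logarithms after adding pseudocounts, so its Gaussian clusters would partly be fitted to noise. I therefore have to pick the sample count and the binner together.

If we keep CONCOCT, I will start from 10–20 contrasting extracts at 6–12× each. Their coverages must stay in separate columns, since merging them erases the contrasts. I may miss transient organisms this way.

If all 90 matter, I will fit a multinomial mixture to the raw counts, as MetaGen does. It treats zeros as ordinary sampling outcomes and can gain from extra samples, although genomes that vary proportionally will remain hard to separate.

The support for this is largely simulation with older tools, and labs disagree. Before ordering, I will simulate a similar community at 120×, split it 5, 10, 20, 40 and 80 ways, and compare both binners on precision, recall and adjusted Rand index.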